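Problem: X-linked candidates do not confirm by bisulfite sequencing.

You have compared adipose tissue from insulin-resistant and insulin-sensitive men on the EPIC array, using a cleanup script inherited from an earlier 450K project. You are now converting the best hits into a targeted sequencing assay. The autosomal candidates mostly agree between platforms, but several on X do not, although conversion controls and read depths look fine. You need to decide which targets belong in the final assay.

Possible cause: Variants beneath the X probes may be imitating methylation differences. A script can discard many polymorphic probes overall while discarding none on X. The Chen 2013 polymorphic list has no sex chromosome entries, and X removals by the accompanying cross-reactive list can conceal this.

Check: Look up every exclusion file separately in the EPIC manifest and total its unique probes by chromosome. Do not estimate from the overall removal rate. If the polymorphism file gives zero for X, that chromosome was never screened. A Y count near zero can be normal.

Remedy: Refilter with a recent EPIC annotation that demonstrably includes X, ideally assessing the extension site and final five probe bases. A 1% allele frequency cutoff flags about 150–180 X probes on the 450K, but EPIC needs its own count. Check cross-reactive coverage separately, log versions, cutoffs and losses per chromosome, and reselect your targets.

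If disagreement persists: Lists cannot identify every affected probe. Examine raw intensities for genetic artifacts, especially in underrepresented populations, and check the candidates' alignment specificity.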